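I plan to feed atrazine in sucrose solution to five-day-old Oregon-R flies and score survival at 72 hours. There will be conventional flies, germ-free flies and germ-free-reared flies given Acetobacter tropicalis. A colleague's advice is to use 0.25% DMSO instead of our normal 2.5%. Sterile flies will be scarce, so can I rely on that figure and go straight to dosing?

Build on that figure, but check it first. Your colleague is right that 2.5% kills young germ-free Oregon-R adults on sucrose while sparing conventional ones. The lower level is workable for atrazine, yet that doesn't make it harmless in every group, and you can't count on added bacteria to restore tolerance. Give all three groups 0%, 0.25% and 2.5% for 72 hours, three vials apiece. If solvent-free survival is good and 0.25% matches it throughout, dose everyone at 0.25%, keeping both controls in each group. Otherwise, lower everyone's solvent to suit the most sensitive group.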